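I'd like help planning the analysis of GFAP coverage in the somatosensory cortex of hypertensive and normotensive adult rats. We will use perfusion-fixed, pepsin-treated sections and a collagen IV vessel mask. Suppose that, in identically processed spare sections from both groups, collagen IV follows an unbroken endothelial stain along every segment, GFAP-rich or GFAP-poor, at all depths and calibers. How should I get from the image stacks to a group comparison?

Use the collagen IV mask as you intend. The concern with it in perfusion-fixed adult rat cortex is that GFAP-rich lengths of vessel very often stain poorly for collagen IV and so escape measurement. Under the conditions you describe, an independent endothelial label shows collagen IV continuing through those very lengths in both groups. That is the evidence needed to rely on it.

1. Process the study sections exactly as you do the spares, with the same fixation, digestion and antibody conditions. Include both groups in every staining batch.
2. Choose sections at regular intervals through the region, and place fields from a random starting point. Keep the GFAP channel hidden while choosing, so that striking astrocytes don't guide your sampling.
3. Acquire stacks with constant settings over the same depth range, avoiding saturation. Replace the file names with codes.
4. Segment collagen IV by one rule for all images. Fill the lumens so that you measure only the outer vessel surface.
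5. Fix a GFAP threshold and a contact distance before revealing the groups. Count a surface point as covered when GFAP above that threshold lies within that distance.
6. For each rat, add up the covered surface across fields, divide by the total vessel surface, and multiply by 100. Also calculate this within diameter classes, so that a different mix of large and small vessels isn't mistaken for a change in coverage.
7. Compare the groups using rats as the replicates. Plot every animal and give the difference with its confidence interval.

Call the outcome GFAP-positive coverage, and include the endothelial comparison in your methods so that readers can see the basis for the mask. A vascular cast or another round of label testing is unnecessary here. Lock the settings and score the cohort with collagen IV.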